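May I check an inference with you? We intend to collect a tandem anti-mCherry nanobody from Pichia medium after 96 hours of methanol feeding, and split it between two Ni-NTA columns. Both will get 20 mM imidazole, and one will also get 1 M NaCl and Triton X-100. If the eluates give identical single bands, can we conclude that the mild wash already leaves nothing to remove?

Your argument rests on two treatments agreeing. They will also agree if both leave the same impurity behind, or if the test cannot see it. A nonprotein substance that binds the product itself can satisfy both conditions.

Your culture can produce exactly that, in the form of a yellow pigment that probably holds on to nanobodies by more than one type of interaction. Imidazole, molar salt and Triton all fail to dislodge it, and the gel does not register it. You could conclude that the harsher washes remove no further visible proteins, but you might be calling two equally pigmented samples clean.

Make the second column a more useful comparison by giving it 20 column volumes of 1% LDAO after the imidazole, then 30 of buffer without detergent. This particular detergent decolorizes similar nanobodies with no evident drop in yield. Elute both with 300 mM imidazole, match their concentrations, and scan against elution buffer. If the mildly washed sample is flat from 350 to 500 nm, you can omit LDAO. If it alone has a broad peak near 400 nm, confirm that the treated sample still binds mCherry and make the wash routine.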